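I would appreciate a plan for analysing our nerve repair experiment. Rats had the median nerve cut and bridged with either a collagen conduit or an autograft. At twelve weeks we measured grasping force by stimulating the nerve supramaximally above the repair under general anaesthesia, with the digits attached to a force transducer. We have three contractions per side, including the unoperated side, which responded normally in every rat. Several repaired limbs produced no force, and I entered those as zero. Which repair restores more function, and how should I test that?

Keep the zeros and run an ordinary comparison between groups. A zero is ambiguous in tasks that need cooperation, such as voluntary grip testing or the Rotarod, because a capable rat may not try. In those tasks, you must record effort separately from performance, or refusals can add variance and dilute the difference. Your contractions were driven electrically under anaesthesia, so willingness played no part. With the opposite limb responding normally, a zero is reasonably read as no measurable functional recovery.

1. With the groups masked, do the routine check of transducer calibration, stimulation settings and traces. Exclude a recording only for a documented technical fault, using the same rule for both repairs.
2. For each contraction, subtract resting tension from peak tension. Leave traces with no detectable contraction at zero.
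3. Average the three contractions on each side. They are repeat readings from one animal, so your sample size is the number of rats.
4. Calculate recovery as 100 × repaired-side force ÷ unoperated-side force. This helps to allow for differences in size and strength between animals.
5. Plot every rat's recovery by repair type. Include the zeros, since failed reinnervation is part of how well a repair works, and omitting those limbs would overstate its success.
6. Estimate the difference in mean recovery and its 95% confidence interval. Welch's t-test is suitable if the distributions are reasonably well behaved. If the zeros make them very lopsided, use a permutation test on the difference in means and bootstrap rats within groups for the interval. Settle this choice before unmasking.
7. Report the absolute forces too, along with how many limbs in each group gave no response.

You can then state which repair restored more evoked grasping force at twelve weeks, or, if the interval includes zero, how large a difference remains compatible with your data.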